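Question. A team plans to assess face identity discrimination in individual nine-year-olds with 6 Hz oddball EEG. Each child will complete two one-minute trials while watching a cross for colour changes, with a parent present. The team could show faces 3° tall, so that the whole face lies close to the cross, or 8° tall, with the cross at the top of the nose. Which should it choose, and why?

Model answer. The first design seeks uniform viewing by reducing the object viewed. Such a reduction also shrinks the cues that distinguish one object from another. With very short exposures, the response to those cues can drop, possibly because they cannot be resolved quickly enough.

Here the cues are the differences between faces. In young adults, 3° faces give a significant identity response only about half the time with central fixation, and only about one person in seven passes at all of five positions. Nor do fixation differences evidently vanish. Children may differ, but a similar loss would make typically developing children seem unable to tell faces apart.

The team should choose 8°, which is above the roughly 6.7° at which adult detection levels off. Placing the cross just below the nasion is a reasonable compromise, though evidence that it is best is thin. Because the plateau is an adult figure, a pilot should compare 6.7°, 8° and 12° in the same children. If 8° is sufficient, detection should be no better at 12°. Any child who misses z > 1.64 should be retested at other fixation positions, with the faces kept large.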